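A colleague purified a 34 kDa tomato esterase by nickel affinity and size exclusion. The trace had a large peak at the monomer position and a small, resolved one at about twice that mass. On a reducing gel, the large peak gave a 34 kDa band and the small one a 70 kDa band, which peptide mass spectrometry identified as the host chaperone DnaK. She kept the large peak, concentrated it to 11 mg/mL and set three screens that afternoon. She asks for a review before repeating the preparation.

Two peaks appear on a sizing column when a sample contains species of different size that persist for the length of the run. They may be two assembly states of one protein, or they may be different proteins.

The first possibility calls for care. Where a pure protein passes slowly between monomer and dimer, the lesser peak can become the greater after some days at 4 °C. It is then worth ageing a portion, separating it just before setting drops and screening both forms, as crystals might come from only one freshly isolated pool.

Here, however, the earlier peak is DnaK. An esterase dimer would have been identified as esterase, and would normally have collapsed to 34 kDa on the reducing gel. The apparent doubling of mass is a coincidence, and nothing in these data indicates a second state of the esterase. Holding protein back to enrich that peak would only cost time and material. Her choice was correct, and the repeat should follow the same routine.

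1. Run the nickel column as before, washing thoroughly to reduce host proteins.
2. Concentrate and centrifuge the eluate, then load it on the sizing column.
3. Examine fractions across the main peak on a gel, paying attention to the leading edge, where the chaperone could overlap.
4. Combine the fractions that contain only esterase, and discard the early peak.
5. Bring the pool to 11 mg/mL, spin out any particles and confirm the concentration, so that the new plates are comparable with the first.
6. Dispense the screens and note the batch, buffer and incubation temperature.
7. Freeze what remains in small portions in liquid nitrogen for following up hits.
8. Score the plates over the coming weeks and retain them for several months, refining pH and precipitant around any crystals.

The three screens she has already set are valid trials and should stay in the incubator.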